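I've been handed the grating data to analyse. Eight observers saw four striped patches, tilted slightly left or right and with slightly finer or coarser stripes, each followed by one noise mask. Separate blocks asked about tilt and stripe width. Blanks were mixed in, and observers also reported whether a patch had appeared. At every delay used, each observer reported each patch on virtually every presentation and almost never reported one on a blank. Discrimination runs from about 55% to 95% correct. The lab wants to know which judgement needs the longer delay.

These two judgements group the same four items differently, so I should think about what happens on trials where nothing is seen. If a mask wiped out fine stripes more often than coarse ones, an apparently empty screen would be a reason to answer "fine". Width would gain accuracy that tilt could not, and I would have to equalise detection patch by patch before comparing them.

That needs some patches to go unseen, though, and here they don't. Every patch is detected at every delay in the analysis, and the rejected blanks show that people aren't just saying yes. The guessing gain is (c − 0.5)(b − a)/2, where a and b are the chances of seeing each category and c is the share of unseen trials assigned to the first. With a and b both essentially 1, it vanishes. The errors come from telling visible patches apart.

I'll do the ordinary analysis. I'll fit accuracy against delay for each observer and judgement, read off the 75% thresholds, and report their paired difference with a confidence interval.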